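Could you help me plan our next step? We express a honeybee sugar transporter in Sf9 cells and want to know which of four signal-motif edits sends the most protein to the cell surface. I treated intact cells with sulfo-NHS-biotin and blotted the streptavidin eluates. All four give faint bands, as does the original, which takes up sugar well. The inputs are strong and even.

Those bands reflect surface amount multiplied by labeling efficiency, which depends on accessible extracellular lysines. Your working transporter may simply label poorly. Check each construct's predicted structure for exposed lysines, and test whether the original labels well above an ER-retained version. If either check fails, take confocal images of fluorescently tagged constructs with a plasma membrane marker. Per cell, calculate the fraction of above-threshold marker intensity in pixels where the transporter also exceeds threshold. Compare means across transfections, trust only large differences, and confirm by plasma membrane fractionation against the retained version.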